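A slice of fixed liver 50 µm thick is convenient to handle, but the enzyme MboI, used to map chromosome contacts, cuts its DNA poorly. At 10 µm, digestion works. A smaller enzyme copes with either thickness, so MboI possibly struggles to diffuse through the tissue.

Pharmacologists meet a better established obstacle when they chemically modify the inner face of a membrane transporter. Binding seems only partly inhibited, because little reagent enters the cell. Open the membrane with enough detergent, and inhibition can become complete. In both cases, a weak response may say more about the route than about the target.

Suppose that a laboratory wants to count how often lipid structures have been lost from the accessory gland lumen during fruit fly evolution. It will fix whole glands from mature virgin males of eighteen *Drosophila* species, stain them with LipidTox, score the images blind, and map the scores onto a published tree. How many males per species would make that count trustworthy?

The dye, like the enzyme and the modifying reagent, has a journey to make, here across the gland wall. That wall can exclude it in one species while relatives stain brightly. Each such species risks adding an imaginary loss to the tree, and extra males simply repeat the error.

No number of intact glands is therefore enough, and their negatives belong in the analysis as unknown. Spend the extra males on glands that are punctured before staining. Use a needle, since the pharmacologists' detergent could extract lipid, and puncture a positive species too, to check that the structures survive. Count an absence only if secretion remains in the opened gland, stains with neither LipidTox nor LysoTracker Deep Red, and shows no comparable structures by label-free differential interference contrast imaging.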